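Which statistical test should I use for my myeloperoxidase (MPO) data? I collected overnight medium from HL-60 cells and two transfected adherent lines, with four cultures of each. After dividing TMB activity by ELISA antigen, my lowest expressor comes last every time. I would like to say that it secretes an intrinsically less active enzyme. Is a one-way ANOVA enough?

No test can establish that from these samples. Cultures generate hydrogen peroxide, which destroys MPO activity but leaves the ELISA signal, and each line loses a different share. Your stored medium cannot be rescued.

Regrow all three with and without catalase, trying about 0.5 µM first and settling on one dose where more helps none of them. Add another 50 nM when collecting. Bind MPO to antibody-coated wells and rinse before TMB, or catalase will steal the substrate peroxide. Run the ELISA separately. Only a deficit that persists under saturating catalase supports your claim.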